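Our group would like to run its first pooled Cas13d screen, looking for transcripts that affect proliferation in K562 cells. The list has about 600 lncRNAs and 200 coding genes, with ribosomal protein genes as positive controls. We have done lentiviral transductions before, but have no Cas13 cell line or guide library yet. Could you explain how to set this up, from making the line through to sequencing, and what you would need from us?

I would run a dropout screen in doxycycline-inducible RfxCas13d K562 cells, with a separate lentiviral guide library. Allow four to five months.

1. Make the line. Transduce Cas13d at low MOI, select with blasticidin (about 10 µg/mL, confirmed by kill curve), and test several clones. Look for at least 80% knockdown of CD46 or CD55 by flow cytometry, with normal growth. A sorted pool is quicker and avoids clonal quirks, but knockdown is less uniform.

2. Design the library meanwhile. Use TIGER or cas13design to choose eight 23-nucleotide guides per transcript, targeting exons expressed in K562. Adding 500 non-targeting guides and your ribosomal controls gives roughly 7,000. Include guides against abundant, nonessential transcripts too, to reveal dropout from collateral cleavage. If many of your candidates are abundant, consider making the line with hfCas13d, which tends to cut fewer bystander RNAs than RfxCas13d or DjCas13d. That advantage varies between labs and may not hold with lentivirus, so first check knockdown and growth with a few of these control guides.

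3. Clone the oligo pool into a puromycin-selectable guide vector. Aim for at least 500 colonies per guide, and sequence the plasmid pool to check evenness.

4. Transduce three replicates at an MOI of about 0.3. Around 30 million cells each gives 1,000-fold coverage. Select with 1 to 2 µg/mL puromycin for three to five days, using tetracycline-free serum so that dropout doesn't start early.

5. Collect day 0, then induce with up to 1 µg/mL doxycycline, refreshed every two days. Sample on days 7 and 14, keeping at least 7 million cells per passage and pellet, and densities below a million per mL. Freeze spare pellets.

6. Amplify guides from about 50 µg of genomic DNA per sample, split across PCRs, and sequence 5 to 7 million reads each. Analyse with MAGeCK, checking ribosomal dropout first.

7. Validate hits with individual guides and an independent method, such as antisense oligos. CRISPRi is the better alternative for lncRNAs that act through their transcription.

To design it, I would need your target list with transcript IDs and annotation version, any RNA-seq from your K562 stock, existing resistance markers, your sorting and sequencing access, and your budget and deadline.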